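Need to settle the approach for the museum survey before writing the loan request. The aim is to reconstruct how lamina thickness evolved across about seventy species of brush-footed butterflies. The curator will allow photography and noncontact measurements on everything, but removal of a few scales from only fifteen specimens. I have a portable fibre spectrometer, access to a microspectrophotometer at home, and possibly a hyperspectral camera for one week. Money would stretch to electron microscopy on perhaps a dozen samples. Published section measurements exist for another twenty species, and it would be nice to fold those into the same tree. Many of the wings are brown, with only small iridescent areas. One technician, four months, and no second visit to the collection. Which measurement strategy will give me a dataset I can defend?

Use thickness fitted from reflectance spectra as your one measure across all species. Request loans for microspectrophotometry, or failing that, couple the fibre spectrometer to a portable microscope. Aim for ten exposed scales per homologous patch, on three specimens per species where available.

Pigment and overlapping scales can bias intact-wing fits, so pilot this on expendable brown butterflies before visiting. Choose the fifteen sampled specimens to span clades and pigmentation, and compare their intact spectra with detached scale undersides. Section twelve of those samples. Score unfittable spectra as missing, and if browns fail generally, restrict the claim to iridescent patches.

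Include published sections only in a sensitivity analysis with a method term. Sections can read roughly 20 to 25 nm thinner than spectral fits, which could mimic evolutionary change. That offset may not hold across labs or taxa, so check it on your twelve paired samples. Skip the hyperspectral camera unless it resolves single scales.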